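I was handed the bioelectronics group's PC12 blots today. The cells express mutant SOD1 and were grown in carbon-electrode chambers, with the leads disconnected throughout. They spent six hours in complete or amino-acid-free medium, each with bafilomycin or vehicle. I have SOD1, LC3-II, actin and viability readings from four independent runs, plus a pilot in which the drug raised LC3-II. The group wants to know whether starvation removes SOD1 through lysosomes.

An inhibitor result is only informative if the block held while the protein was disappearing. Electrical stimulation puts that in doubt, because it can bring LC3-II most of the way back to baseline with bafilomycin still in the dish. The evidence for that is narrow, but had these chambers been powered, I would want drug-treated dishes collected just as the current stopped and compared with drug-treated shams.

These leads were never connected, though. The chambers served as culture vessels, and the treatment was a change of medium. I have no reason to request stimulated controls, and the standard analysis applies.

I will normalize both proteins to actin, confirm the expected LC3-II rise with bafilomycin, and check that viability is comparable. For each run, I will subtract starved SOD1 from fed SOD1, once for vehicle and once for drug. If bafilomycin consistently shrinks that difference, I will report support for lysosomal removal. If the loss is unchanged while LC3-II shows a maintained block, I will suggest looking at reduced synthesis or another disposal route.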